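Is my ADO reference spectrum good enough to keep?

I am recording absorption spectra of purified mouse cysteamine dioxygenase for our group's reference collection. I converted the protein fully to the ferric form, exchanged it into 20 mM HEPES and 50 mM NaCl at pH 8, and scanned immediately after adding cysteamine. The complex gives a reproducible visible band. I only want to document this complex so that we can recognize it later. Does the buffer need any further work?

A hasty verdict would wrongly reject your spectrum because the buffer lacks glycerol. That omission matters for ferrous mouse ADO, where 55% glycerol improves kcat/KM for cysteamine around sevenfold, probably by encouraging the amine to join the thiolate on the iron. Your sample is ferric, however, and that cysteamine complex shows no such response.

Keep your buffer and proceed normally. Subtract the blank, compare against ferric protein without substrate, and save the spectrum with its concentrations, pH and oxidation state. It serves as a reference for that complex, without indicating how active the ferrous enzyme is.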